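A peak at 4.8 Å in an X-ray scattering curve is the customary evidence that a peptide forms β-sheets. Certain sheet-containing fibrils give a peak near 6 Å instead, possibly because they pack differently. Without infrared spectroscopy, their sheets can be declared lost.

On antibody blots, the enzyme PTEN can seem to fade after S-nitrosocysteine treatment. The protein remains, but in an oxidised form that a common antibody binds poorly, probably because the recognition site is hidden. Both methods turn an unfamiliar form into an apparent absence.

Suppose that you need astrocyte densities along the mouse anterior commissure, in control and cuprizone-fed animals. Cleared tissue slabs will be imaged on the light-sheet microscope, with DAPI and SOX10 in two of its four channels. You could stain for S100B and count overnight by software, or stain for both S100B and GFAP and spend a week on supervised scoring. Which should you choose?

The faster route hangs a total on one identifying feature across varied territory. Wherever that feature is missing, the total drops although the objects remain. S100B would serve as the 4.8 Å peak, and astrocytes without it as the overlooked fibrils, so a patch of them would look like a gap in the population. Unlike masked PTEN, they may have no hidden signal to recover, which makes a second marker necessary.

Take the slower route. In the corpus callosum, S100B finds nearly all GFAP-positive cells at the demyelinating midline but misses up to about 40% laterally. The commissure may or may not behave similarly, so let measured coverage decide before speed.

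1. Fix medial and lateral sampling positions in both groups.
2. Count SOX10-negative cells with GFAP only (G), S100B only (S) and both (B).
3. Calculate (S+B)/(G+S+B) for S100B and (G+B)/(G+S+B) for GFAP, treating both as upper bounds.
4. For each position, count with the marker whose coverage is high and similar across groups.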